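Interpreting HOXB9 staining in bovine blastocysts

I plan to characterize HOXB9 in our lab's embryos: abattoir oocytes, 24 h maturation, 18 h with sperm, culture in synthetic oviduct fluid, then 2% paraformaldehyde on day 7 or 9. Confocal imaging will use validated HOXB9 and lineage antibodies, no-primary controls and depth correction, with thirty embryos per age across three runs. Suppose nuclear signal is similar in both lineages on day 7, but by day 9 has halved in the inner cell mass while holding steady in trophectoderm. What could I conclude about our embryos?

Fertilization in vitro and a week in synthetic medium can alter gene expression, so embryos developing in a cow might show a different pattern. However, the question concerns this laboratory's cultured embryos, which are exactly the population sampled. Even a large culture effect would be part of their biology, and would matter only if the claim were extended to development in the uterus.

A more direct concern is that the inner cell mass could look dimmer because it is harder to image or stain in a larger blastocyst. This would require an additional twofold loss, confined to that lineage, between days 7 and 9. Depth correction addresses the optical part, and steady trophectoderm signal argues against a general staining difference. Poor antibody access is unlikely to be that severe in permeabilized embryos, particularly if lineage antibodies stain the deepest nuclei well and HOXB9 shows no gradient from surface to centre.

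The supported conclusion is that, under these culture conditions, nuclear HOXB9 is similar in both lineages on day 7 and becomes relatively enriched in trophectoderm by day 9, through a roughly twofold fall in inner cell mass signal. This describes embryos that survive to each age. Because epiblast and hypoblast are separating over this period, the existing images are worth examining for whether all inner nuclei dim or only a subset. The result does not establish that HOXB9 drives lineage specification or that the same change occurs in vivo.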